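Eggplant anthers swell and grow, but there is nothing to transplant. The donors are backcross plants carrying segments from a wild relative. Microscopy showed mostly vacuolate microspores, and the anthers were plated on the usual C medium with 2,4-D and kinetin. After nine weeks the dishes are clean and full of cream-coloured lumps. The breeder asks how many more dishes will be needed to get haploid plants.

Correctly staged anthers that grow only callus point to the induction medium, so extra dishes are unlikely to help. Such genotypes can form embryos directly, within a month, on an auxin-free recipe: 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Give eight dark days at 35 °C, then move to 25 °C in diffuse light. Support comes from just one eggplant family, so plate three dishes of 15 anthers per genotype on each medium, counting embryos and callus separately, before expanding or giving up.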